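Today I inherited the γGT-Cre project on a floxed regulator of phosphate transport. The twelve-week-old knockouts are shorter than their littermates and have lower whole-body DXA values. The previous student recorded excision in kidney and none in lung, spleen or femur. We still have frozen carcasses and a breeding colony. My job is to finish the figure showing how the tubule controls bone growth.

First I must get spine DNA from several of those carcasses and test it for excision. I nearly accepted the femur as meaning all bone, but this driver can delete in the spine and leave long bones negative. Malformed vertebrae alone could alter length and DXA values. I will therefore radiograph before dissecting, note wedges and fusions by genotype, and watch new litters for curled tails. Support for this concern comes from just one gene, so ours may differ. If the spine is positive, I will flag both readouts and build the figure around femoral measurements and serum chemistry.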